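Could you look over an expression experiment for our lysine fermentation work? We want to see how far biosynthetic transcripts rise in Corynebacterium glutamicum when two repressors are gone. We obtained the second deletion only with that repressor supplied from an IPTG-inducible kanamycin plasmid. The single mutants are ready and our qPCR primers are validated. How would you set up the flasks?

Most people would keep the kanamycin and omit IPTG. However, leaked repressor could mask the rise you want to measure, while the drug and vector could distort it in either direction. Your construction trouble may only reflect skewed recombination or a small fitness cost, so attempt curing first.

Bank the strain, then subculture several lines 1:1,000 daily for several days in rich broth lacking both additives. Replica plate colonies from each round and take the earliest kanamycin-sensitive ones. Check both deletions and vector loss by PCR, including primers within the supplied repressor gene.

Sequence the ancestor and the strain before and after curing. For any additional mutation, restore the gene, verify expression and see whether growth suffers, which would suggest suppression. Also disrupt it alone in the ancestor and check your transcripts.

Your flasks should hold plasmid-free wild type, singles and double in additive-free medium, with growth monitored throughout.

Precedent is slim, so success is uncertain. If only a control loses the plasmid, or cured cells are very sick or need suppressors, use depletion and measure the remaining repressor.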